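CLIP is meant to map where proteins sit on RNA. A nitrocellulose membrane should catch RNA crosslinked to protein and let the rest through. For unknown reasons, some membranes hold uncrosslinked RNA as well, which exaggerates the bound signal.

Microbiologists count active ocean microbes by attaching dye to newly made protein. Setting the cells in agarose beforehand brightens the background, possibly because the gel keeps dye, and faint cells go uncounted. In both methods, a material meant only for handling affects the measurement.

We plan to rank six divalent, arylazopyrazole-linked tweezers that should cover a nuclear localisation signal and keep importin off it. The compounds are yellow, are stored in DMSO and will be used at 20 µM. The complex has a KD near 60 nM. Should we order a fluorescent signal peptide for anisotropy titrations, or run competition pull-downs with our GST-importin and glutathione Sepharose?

The second option exposes dilute molecules to an extensive solid surface. Many feeble contacts can add up to a firm hold there, enriching the solid and depleting the liquid.

| Method | Material | Unwanted passenger | Error |
|---|---|---|---|
| CLIP | Membrane | Free RNA | Binding overstated |
| Cell counts | Agarose | Possibly dye | Activity understated |
| Pull-down | Sepharose | Tweezer | Inhibition understated |

The match is imperfect, because here the reagent under test is itself removed, and it may also tether prey to the beads. Subtracting background cannot restore the lost dose.

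Tweezers of this class can bind glutathione Sepharose, so a pull-down can favour whichever one stays dissolved. Choose anisotropy:

- Titrate importin into 50 nM labelled peptide to obtain the uninhibited KD.
- Preincubate fresh peptide with each compound at 20 µM. Importin comes last, since tweezers may fail to displace a tight complex.
- Titrate again, holding peptide and compound constant.
- Rank by apparent KD divided by uninhibited KD, treating unresolved compounds as tied.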